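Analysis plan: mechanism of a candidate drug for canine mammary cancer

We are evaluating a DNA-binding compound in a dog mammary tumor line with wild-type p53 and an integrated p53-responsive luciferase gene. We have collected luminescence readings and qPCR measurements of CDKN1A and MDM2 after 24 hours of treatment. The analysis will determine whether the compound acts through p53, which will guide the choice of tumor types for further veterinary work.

A quick analysis would count increases in luciferase and both transcripts as independent confirmation of p53 activation. Yet intercalators that destabilize nucleosomes, including doxorubicin, can activate integrated reporters without p53, and at least one induces endogenous targets that way too. Our primary comparison will therefore be between genotypes.

1. We will repeat both assays in parental cells and pooled TP53-knockout clones. We will verify protein loss after drug treatment, because basal p53 is scarce. Dominant-negative p53 will provide an independent check.

2. Every experiment will include etoposide, which damages DNA without evicting histones and should activate only the parental reporter. CBL0137, which damages chromatin, should activate it in both genotypes. Doxorubicin does both things and cannot separate them.

3. We will use 1.5-fold dose steps, since a response can peak within a roughly threefold range. Ethynyl uridine incorporation will track global transcription.

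4. After normalizing to cell number, we will report treated divided by vehicle and treated minus vehicle for each genotype. Knockout can lower basal luminescence hundreds of times, so equal ratios may conceal unequal output. Knockout readings must exceed background.

5. We will call induction p53-dependent if knockout abolishes it. Persistence will indicate an independent component, without excluding a contribution from p53 in parental cells. Protein accumulation will not decide the question. Until this comparison is complete, dependence will be reported as untested.

6. If induction persists, we will fractionate cells and look for histone loss or gain of the histone chaperone FACT in the chromatin pellet. Comet assays, γH2AX and p53 phosphorylation at the site corresponding to human serine 15 should stay near baseline if only chromatin is damaged.

The supporting evidence comes from a few human lines, and results differ among laboratories. Whoever runs this plan should first check with both controls whether the distinction holds in dog cells.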